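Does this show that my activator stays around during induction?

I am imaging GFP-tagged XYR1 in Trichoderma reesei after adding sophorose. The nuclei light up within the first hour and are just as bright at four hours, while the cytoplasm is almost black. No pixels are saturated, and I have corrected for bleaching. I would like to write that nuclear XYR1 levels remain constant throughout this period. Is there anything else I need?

Best answer: You need an anti-GFP Western blot. GFP resists proteolysis and can keep glowing after XYR1 is destroyed. In this fungus, freed GFP appears to leave nuclei poorly, so black cytoplasm proves little. Freeze mycelium at every imaging time, extract cold with protease inhibitors, and load equal protein. Compare full-length fusion with free GFP, near 27 kDa. If the intact share falls, take abundance from the loading-normalized full-length band, using nuclear fractions for nuclear claims. Until then, write that fluorescence persisted and that intact XYR1 could have declined.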